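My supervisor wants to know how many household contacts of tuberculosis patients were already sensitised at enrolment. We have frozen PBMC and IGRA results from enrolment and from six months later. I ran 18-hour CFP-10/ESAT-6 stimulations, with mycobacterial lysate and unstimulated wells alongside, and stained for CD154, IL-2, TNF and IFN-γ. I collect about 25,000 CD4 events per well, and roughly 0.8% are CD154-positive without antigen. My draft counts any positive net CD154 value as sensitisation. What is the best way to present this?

**Best answer:** The 0.8% in your unstimulated wells stands out. That is about 200 events, so counting error alone puts roughly ±0.16 percentage points (95%) on each net value, enough to swamp many real responses. Subtraction also leaves any non-specific activation that the peptides provoke. Your draft could therefore greatly inflate the number sensitised at enrolment.

Redo the calls before presenting them.

1. Display the untreated frequencies of all four markers side by side. The cytokines will probably be much quieter.
2. Make the main outcome the CD4 cells that produce IL-2, TNF or IFN-γ in any combination, with or without CD154. Give CD154 single-positive cells their own panel.
3. At each visit, compare a contact's peptide and unstimulated wells by fitting MIMOSA to positive and total counts. If you cannot run that Bayesian model, substitute one-sided Fisher's exact tests, corrected by Benjamini–Hochberg.
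4. Demand a false discovery rate of no more than 1% together with a stimulated frequency of at least three times the unstimulated one.
5. Reserve memory and activation phenotyping for samples that pass, as background cells remain in those proportions.

Then use your IGRA results as a check, because this warning has a narrow evidence base and not every laboratory sees the same thing. A useful readout should distinguish IGRA-positive from IGRA-negative contacts and increase in those who convert. See whether CD154 alone does either. The lysate cannot confirm infection, since BCG and environmental mycobacteria also prime responses to it.

Mention two caveats in the report. The strict criteria may miss around a third of recent converters, though fewer people with long-standing positivity. Also, heavily exposed contacts can have real IFN-γ-independent responses despite a negative IGRA, so present isolated CD154 expression as unresolved and leave it out of the sensitised total.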